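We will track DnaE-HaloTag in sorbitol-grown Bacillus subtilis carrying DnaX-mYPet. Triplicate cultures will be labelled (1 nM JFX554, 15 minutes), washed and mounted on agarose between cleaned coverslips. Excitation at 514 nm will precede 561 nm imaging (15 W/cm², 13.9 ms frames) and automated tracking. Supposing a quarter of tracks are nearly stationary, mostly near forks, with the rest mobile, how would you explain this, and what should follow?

I start with what a stationary track means. A free protein this size should move a few hundred nanometres in 13.9 ms, well beyond localisation error, so a nearly motionless one is bound to something large. DnaE extends lagging-strand primers before handing over to PolC, and it interacts with SSB and other replisome components, so I would expect binding at forks.

Could the fork marker itself produce those tracks? mYPet absorbs very little at 561 nm, and the preceding 514 nm exposure will partly bleach it, so I doubt it. That exposure may also bleach some JFX554, but this should mainly cost tracks without changing their kind.

What about stuck dye? At 1 nM, after washing and on cleaned glass, there should be little, and it has no reason to gather at DnaX foci. Chance proximity matters more in such a small cell, so I would compare distances to forks with randomised positions in the same outlines.

I would therefore read this as a fork-associated DnaE population alongside a larger diffusing pool, consistent with recruitment and exchange. The quarter is a share of tracks and only approximates the share of molecules, since fast ones blur and leave focus. Binding also need not mean synthesis. Next I would confirm low background in a labelled DnaX-mYPet strain lacking HaloTag, measure bleaching-corrected dwell times with longer exposures, and block new initiation so that existing rounds finish. If the explanation is right, the stationary clusters should disappear along with the forks.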